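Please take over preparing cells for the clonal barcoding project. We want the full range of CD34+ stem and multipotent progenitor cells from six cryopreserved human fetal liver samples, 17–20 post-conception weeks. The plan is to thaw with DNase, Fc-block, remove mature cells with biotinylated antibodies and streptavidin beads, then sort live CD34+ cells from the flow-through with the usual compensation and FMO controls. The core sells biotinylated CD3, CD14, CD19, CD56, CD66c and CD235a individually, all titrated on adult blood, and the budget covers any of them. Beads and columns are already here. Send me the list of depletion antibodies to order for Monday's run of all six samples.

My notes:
Anything that sticks to the column is gone before the sorter sees it, whereas a mature cell that slips through merely costs sorting time. With all six samples going on Monday, each antibody has to be safe for fetal progenitors, and titration on adult blood says little about that.

CD235a does most of the useful work, because liver at this age is dominated by erythroid cells, including nucleated ones that survive freezing. Strong expression belongs to committed erythroid cells, so I am comfortable keeping it. CD19 will remove CD34+ B progenitors, which are plentiful in fetal tissue, but they are committed and fall outside our stem and multipotent target. CD3, CD14 and CD56 should chiefly take T cells, monocytes and NK cells. Any sinusoidal endothelium or hepatic precursors lost with the last two are no loss to this project.

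CD66c gives me more pause. In adult blood it looks like a granulocyte marker, much like the CD66b used in many depletion cocktails. It is actually CEACAM6, an adhesion molecule with a wider distribution that includes some CD34+ cells. I cannot assume that fetal liver stem and multipotent cells lack it, and beads can retain cells with fairly modest expression. If a subset carries it, we would barcode a skewed population while the sort still looked clean, since the FMO controls would be made from material already depleted. I do not know that this would happen, but the loss would be irreversible. The benefit is also slight, because fetal liver holds few mature granulocytes, those survive thawing poorly, and the CD34 gate excludes the survivors.

The order I will send is biotinylated CD3, CD14, CD19, CD56 and CD235a, with CD66c left out. I am fairly sure those five will spare the cells we want, and very sure that dropping the sixth costs little more than some extra minutes on the sorter. Monday's run can go ahead as scheduled.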